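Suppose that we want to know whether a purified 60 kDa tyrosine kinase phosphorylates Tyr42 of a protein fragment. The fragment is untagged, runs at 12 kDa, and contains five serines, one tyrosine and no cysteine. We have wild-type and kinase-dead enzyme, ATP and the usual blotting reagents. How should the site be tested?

Comparing active with inactive enzyme switches every phosphorylation off at once, whereas our question concerns one residue. That matters whenever a band holds several sites that an antibody could bind, since any of them would give the same pattern. The phospho-HIPK2 (Tyr361) antibody, for instance, has been used for DYRK1A Tyr321, yet still detects bacterially expressed Y321F, probably through other phosphotyrosines. A blank kinase-dead lane cannot name the residue there.

Such confusion needs a second tyrosine in the band. This fragment has only Tyr42, and the kinase's own tyrosines run far above it, so the ordinary comparison will serve.

Incubate the fragment with ATP and each enzyme, separate the products on a gel, and probe with a general phosphotyrosine antibody. At equal loading, a 12 kDa signal seen only with active enzyme can be assigned to Tyr42.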